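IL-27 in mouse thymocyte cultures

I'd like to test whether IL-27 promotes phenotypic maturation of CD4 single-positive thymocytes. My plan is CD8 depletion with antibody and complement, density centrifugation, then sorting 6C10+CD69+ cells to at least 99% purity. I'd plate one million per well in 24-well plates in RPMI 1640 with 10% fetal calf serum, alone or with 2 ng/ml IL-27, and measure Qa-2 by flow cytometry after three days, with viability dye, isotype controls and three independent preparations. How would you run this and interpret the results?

Run it as planned. A reproducible rise in both the percentage and number of live Qa-2+ cells would support IL-27 promoting phenotypic maturation.

Use a strain that expresses Qa-2 well, such as C57BL/6, and include CD4+CD8− gates in the sort. Stain a sample for Qa-2 on day zero, then split each preparation between treated and untreated wells. On day three, count the cells, gate on live singlets, and record Qa-2 frequency and intensity using identical gates. Compare conditions within each preparation, giving three paired replicates.

Could IL-27 simply expand mature cells that slipped through the sort? At 99% purity, there are at most 10,000 per well. If roughly half a million cells survive, even a ten-point rise means 50,000 extra positives, requiring every contaminant to be mature, survive and divide two or three times. IL-27 can assist proliferation driven through the T cell receptor, but it is not an effective mitogen alone, and your cultures provide no such stimulus. Outgrowth therefore would not explain a substantial rise.

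Expect some cell death in both conditions and perhaps some spontaneous Qa-2 expression. More positives with IL-27 at similar live recovery means that immature cells have acquired Qa-2. A higher percentage with no gain in number points to loss of negative cells, while no difference means that 2 ng/ml did not detectably promote this step over three days.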